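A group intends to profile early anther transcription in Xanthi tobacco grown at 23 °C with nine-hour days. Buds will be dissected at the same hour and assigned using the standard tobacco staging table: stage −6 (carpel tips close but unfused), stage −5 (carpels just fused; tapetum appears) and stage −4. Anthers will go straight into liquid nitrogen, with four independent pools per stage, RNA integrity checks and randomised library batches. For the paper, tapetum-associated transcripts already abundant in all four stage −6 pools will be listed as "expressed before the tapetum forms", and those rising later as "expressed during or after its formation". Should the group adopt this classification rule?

The buds are assigned by the appearance of their carpels, but the proposed labels describe a cell layer inside the anther. The staging table links these events because they coincided in the plants used to construct it. The standard tobacco series is based on Samsun, whereas these plants are Xanthi grown at 23 °C in nine-hour days. Carpel fusion does not cause tapetum formation, so a different cultivar or growth regime could shift their relative timing. A small shift would hardly matter for a broad developmental series, but this rule depends on the boundary between two adjacent stages.

If the tapetum is already present at stage −6 in these plants, ordinary tapetal transcripts would be reported as preceding the tissue that makes them. Agreement among four pools would offer no protection, because all four would share the offset. Fixed dissection times, rapid freezing, integrity checks and randomised batches deal with daily rhythms, degradation and library effects, but reveal nothing about anatomy. Nor can tapetal markers settle the matter, since their early abundance could mean either expression in precursors or an earlier tapetum, which is the very distinction being claimed.

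The table may well hold here, but finding out requires little work compared with sequencing, and it cannot be done on anthers already ground for RNA. Before collecting the pools, the group should fix and section anthers from several plants at each of the three stages, grown and staged exactly as planned, and score them for a distinct tapetal layer.

The rule should wait for those sections. If the tapetum is consistently absent at −6 and present at −5, adopt it as written. If it appears earlier, later or inconsistently, move the "before" sample to the latest stage at which it is reliably absent, collecting younger buds if necessary, and draw the boundary there.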